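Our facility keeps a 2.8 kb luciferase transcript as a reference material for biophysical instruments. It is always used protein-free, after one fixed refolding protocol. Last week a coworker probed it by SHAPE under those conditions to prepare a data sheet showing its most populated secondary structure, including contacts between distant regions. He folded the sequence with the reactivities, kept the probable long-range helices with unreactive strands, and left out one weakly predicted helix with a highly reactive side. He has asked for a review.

Folding with SHAPE and favoring unreactive strands is the usual approach, and its weakness is that it can overlook functional pairings that form only briefly or with protein help. That matters when choosing contacts to test for biological activity, where an additional fold without SHAPE is worthwhile. This data sheet, however, reports the most populated structure of a protein-free RNA under the conditions in which it was probed. His approach suits that purpose, and he should finish in the ordinary way.

First, he should confirm that the profile is background-corrected, normalized and reproducible, with unreliable nucleotides entered as having no data.

Second, he should check the folding settings. The entire transcript should be included, with no cap on pairing distance and no forced pairs that lack independent support. The restraint is m × ln(reactivity + 1) + b, for which m = 2.6 and b = −0.8 kcal/mol are conventional choices. These discourage pairing above a reactivity of about 0.36, which is appropriate here because the measurements come from the state being drawn.

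Third, he should sample suboptimal structures under those restraints and annotate each helix with its pairing probability. Regions with several comparably likely arrangements should be marked as uncertain.

Fourth, he should overlay the reactivities on the drawing and retain the probable distant helices whose strands are quiet. Omitting the weak helix was reasonable. It might form in a minority of molecules, but its low probability and reactive strand argue against its belonging in the main structure.

Finally, he should state the buffer, temperature and refolding protocol on the sheet, along with a note that the drawing is a model and that standard folding leaves out pseudoknots. Once those routine checks are complete, the sheet can be issued with the SHAPE-directed structure.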